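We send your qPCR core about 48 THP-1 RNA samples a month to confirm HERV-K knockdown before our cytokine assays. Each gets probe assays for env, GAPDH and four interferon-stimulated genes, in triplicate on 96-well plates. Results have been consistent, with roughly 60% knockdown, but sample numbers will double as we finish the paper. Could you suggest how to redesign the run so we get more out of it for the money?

I'd move to 384-well plates and multiplex the probes. Your current design takes 864 wells a month before controls. Two triplex reactions in duplicate would cover 96 samples in 384 wells, so two plates leave ample room for controls. At 10 µL per reaction, you would use less master mix than you do now.

Put env, GAPDH and one interferon-stimulated gene in one reaction and the other three genes in the second, using dyes the instrument is calibrated for. Limit the GAPDH primers, starting around 150 nM, so they don't starve the weaker targets. Before switching, compare singleplex and multiplex on a dilution series and about a dozen old samples. Look for efficiencies of 90 to 110% and matching fold changes, and keep any assay that suffers on its own.

Duplicates are reasonable if your triplicates usually agree within about 0.3 cycles. A 60% knockdown is only a 1.3 cycle shift, so repeat pairs that differ by more than 0.5, and keep each knockdown on the same plate as its control.

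If the paper is only a couple of months away, new probes and validation may not pay back. In that case, keep the existing assays and run singleplex duplicates at 5 to 10 µL, which takes about four 384-well plates with controls. If you're limited to 96-well plates, multiplexing becomes the main saving. For samples that only need knockdown confirmed, run env and GAPDH and bank the remaining cDNA.

I'd spend some of the savings on no-RT controls for env, if you don't already run them on every sample. HERV-K has many genomic copies, so even slight DNA carryover after DNase treatment can make knockdown look weaker. Checking GAPDH against a second reference, such as RPLP0 or TBP, on a subset will also help at review.

On that subset, also measure about five other expressed HERV families, even ones your guides don't match, with no-RT controls. Start with HERV9NC, HERV4 and HERVK3, using primers that can't amplify your target. Knocking down HERV-K may lower them too, possibly by reducing interferon or NF-κB signaling to their promoters. If they fall, attribute the cytokine changes to reduced expression of several families after targeting HERV-K.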